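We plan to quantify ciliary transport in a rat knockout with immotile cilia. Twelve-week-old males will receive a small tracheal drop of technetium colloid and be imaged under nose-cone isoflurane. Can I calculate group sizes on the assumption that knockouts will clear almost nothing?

That effect size assumes there is only one way out. When a second exit can take over the traffic, closing the first may change little. Cargo still drains from the Golgi without the sorting factor AP-1, for instance, because microtubule-dependent tubules carry it away.

In your rats, I suspect exhaled air will move the tracer. Breathing mice with immotile cilia can reach about 80% of control clearance, and a similar result would leave you badly underpowered.

Extra animals won't isolate the cilia, and neither will subtraction, because airflow contributes mainly when they fail. Deposit tracer and image immediately after confirmed euthanasia, with bodies horizontal at 37°C. Mouse reports are mixed and rats may differ, so pilot this alongside live imaging. If controls keep their speed and knockouts stop clearing, plan for a nearly 100% deficit, using the euthanized groups' variance.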